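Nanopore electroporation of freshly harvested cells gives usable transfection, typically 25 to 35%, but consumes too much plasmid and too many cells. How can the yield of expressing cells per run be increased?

I would first match the cell number to a single layer on the membrane and shrink the plasmid volume beneath it. Only cells sealed against pores receive much DNA, and most of the plasmid never leaves the drop, so both changes cut waste.

In order of likely benefit:

- Fix loading and contact. For cells 12 to 15 µm across, try 2,000, 4,000 and 6,000 per mm², spun down at about 150 g for five minutes. Adherent cells often do better after attaching to a fibronectin coating for a few hours or overnight.
- Use the smallest drop that wets the membrane, often 3 to 5 µl for a small well, with a thin spacer to fix the gap. Reduce volume before concentration, then compare 100, 250 and 500 ng/µl.
- If you pulse within minutes of spinning, try polycarbonate coated with about 12 nm of alumina by atomic layer deposition. Spinning alone may not seal cells over the pores, even on fibronectin, and alumina probably helps them grip sooner. The gain is uncertain for your cells, so test it beside your current membrane.
- Improve recovery. Rinse the well twice with warm medium and inspect the membrane for cells left behind. Use low-binding tubes and skip unnecessary washes.
- Retune the pulse. Try your present voltage and about 20% either side, with the DNA side negative, and stop increasing it when survival falls.
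- Let the cells recover from harvest. If they are primary isolates, compare immediate pulsing with an overnight rest. Resting lymphocytes usually need activation to express plasmid well, if your experiment allows it.

Start with the three densities at your current and reduced drop volumes, then tune voltage on the winner. Count cells loaded, live cells recovered and positives at 24 and 48 hours, and judge by expressing cells per input cell and per microgram. Poor recovery points to handling or toxicity, whereas good recovery with few positives points to contact or dose. If counts fall well below those of cells pulsed without DNA, try less plasmid. Once that is optimised, add membrane area or parallel wells to raise total output.

If you remain near 35%, try a smaller, endotoxin-free plasmid or a minicircle. When a few days of expression is enough, modified mRNA is the better fallback, especially for nondividing cells, because it doesn't need to enter the nucleus.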